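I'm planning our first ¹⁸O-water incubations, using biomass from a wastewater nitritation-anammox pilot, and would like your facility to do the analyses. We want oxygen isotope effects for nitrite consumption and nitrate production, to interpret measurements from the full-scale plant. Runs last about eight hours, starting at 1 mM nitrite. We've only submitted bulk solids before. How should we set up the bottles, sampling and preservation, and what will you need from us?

I'd use four waters (ambient and roughly +25, +55 and +110‰), each with triplicate live bottles and one killed control, to separate isotope effects from exchange with water. Spread each biomass batch across all four. Start with anoxic anammox incubations, since aeration adds nitrite production and needs its own series.

Wash the biomass to remove background nitrate. Use 200 mL of helium-purged, bicarbonate-buffered medium in serum bottles at plant pH and temperature, with 1 mM each of ammonium and nitrite. In an unlabelled trial, adjust the biomass to consume about 80% of the nitrite in eight hours. Take six 10 mL samples, including time zero, and filter immediately at 0.2 µm.

Split each sample three ways. For nitrite isotopes, bring to pH 12 with NaOH and freeze, since acid rapidly exchanges nitrite oxygen with water. For nitrate isotopes, remove nitrite immediately with sulfamic acid, then neutralise and freeze. Measure concentrations promptly on the third portion. Also seal 2 mL of filtered water from each bottle without headspace, and take nitrite standards through the same preservation in each water.

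Live anammox cells can speed up exchange, so fit a biological rate too. Labelling can magnify errors in that term and bias both isotope effects, so fit bottles separately and pool only if estimates show no trend with water δ¹⁸O. If they drift, favour the ambient values for the plant and carry the range as uncertainty.

We'll need a sample list with nitrite, nitrate and ammonium concentrations, expected enrichments and preservatives, plus medium blanks, your nitrite salt and plant water. Send trial samples first so we can confirm volumes and nitrite removal, as early samples will contain very little nitrate.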